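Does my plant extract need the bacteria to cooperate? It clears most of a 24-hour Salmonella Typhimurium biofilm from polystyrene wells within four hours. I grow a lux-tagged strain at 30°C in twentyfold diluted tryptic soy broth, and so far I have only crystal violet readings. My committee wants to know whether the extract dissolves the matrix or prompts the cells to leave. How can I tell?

Most people would add a preservative dose of sodium azide, around 0.02–0.2%, and repeat the assay. That can leave biofilm cells responsive, making your extract look like a matrix solvent when it is not. Expect to need roughly 6% (w/v) for 2 hours.

That estimate rests on little evidence, so test 0.5–10% alongside untreated biofilms, recording light every 15 minutes overnight. Take the mildest treatment that keeps the signal at background for your whole assay.

After pretreatment, apply extract or vehicle, each with and without full-strength azide, for 2 and 4 hours. Verify on a duplicate plate that the azide wells stay dark. Wash, stain, subtract blanks, and express each extract reading as a percentage of its matched vehicle.

The decisive control is recovery. If azide alone preserves the film, and dispersal stops in azide but returns on removal, active cells are probably required. Dispersal in dark wells suggests metabolism-independent action.

These azide quantities can kill you. Weigh in a fume hood and rinse plates before adding any acid.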